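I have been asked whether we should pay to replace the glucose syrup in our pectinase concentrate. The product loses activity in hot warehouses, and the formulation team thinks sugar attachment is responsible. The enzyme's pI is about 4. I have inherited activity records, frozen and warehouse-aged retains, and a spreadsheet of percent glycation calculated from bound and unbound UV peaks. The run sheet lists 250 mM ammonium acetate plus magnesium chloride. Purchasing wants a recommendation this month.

My recommendation depends on whether those bound peaks really represent glycated enzyme. On a boronate column, that much salt can retain an acidic protein with no sugar adduct, so I could end up blaming the syrup for a buffer effect.

I will remeasure before comparing anything with activity. After size exclusion, I will load both retains in 100 mM ammonium acetate at pH 8.6, leaving magnesium out. Then I will move the concentration up and down, looking for the least frozen-retain binding that I can reproduce. I expect to need 400 mM sorbitol for elution and will confirm that more adds no area. My figure will be blank-corrected bound area over the sum of both peaks, with the frozen value beside it.

That recipe was developed on just one fungal enzyme, so I need intact masses too. Only substantial +162 Da protein in the flow-through would justify more salt. Aging can also create unglycated variants that bind, which subtracting the control cannot fix. If confirmed glycation tracks activity loss, I will recommend testing a replacement syrup.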